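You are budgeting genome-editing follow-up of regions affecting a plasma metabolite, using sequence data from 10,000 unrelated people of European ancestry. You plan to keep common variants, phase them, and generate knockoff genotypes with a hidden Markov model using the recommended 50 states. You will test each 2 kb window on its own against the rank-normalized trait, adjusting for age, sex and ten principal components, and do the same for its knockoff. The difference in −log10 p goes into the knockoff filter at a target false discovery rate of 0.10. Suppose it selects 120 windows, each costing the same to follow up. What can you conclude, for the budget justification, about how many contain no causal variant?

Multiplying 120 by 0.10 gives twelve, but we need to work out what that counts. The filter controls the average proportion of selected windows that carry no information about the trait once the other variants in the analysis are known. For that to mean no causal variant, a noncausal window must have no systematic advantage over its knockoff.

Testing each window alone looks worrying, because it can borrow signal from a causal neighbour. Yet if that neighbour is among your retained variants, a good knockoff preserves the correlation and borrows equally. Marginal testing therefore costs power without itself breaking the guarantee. But are these knockoffs good enough for that argument? Fifty states is a recommended setting for an approximate description of haplotypes, and it does not promise that every correlation survives. Suppose a real window correlates with a causal neighbour at 0.8 and its copy at 0.7. The borrowed test statistic scales with the square, so the real window receives about 30 percent more. Near a strong locus it would win almost every time, despite containing nothing causal. The filter counts errors through knockoff wins, so it would miss these.

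A joint model could assign that signal to the neighbour, but your separate tests cannot. Nothing in this argument requires rare alleles, so keeping common variants is no safeguard. Principal components and rank normalization do not address local linkage either.

This shows how the target could be exceeded. It cannot tell us how large the mismatch actually is in your data.

In the justification, call ten percent nominal and say that more than twelve windows may lack a causal variant. Set the allowance by running the unchanged pipeline on traits simulated from your genotypes with known, realistically strong causal effects. Permuted traits would leave no signal to borrow. I am confident that twelve is unsupported as either an expectation or a ceiling until that calibration is done.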